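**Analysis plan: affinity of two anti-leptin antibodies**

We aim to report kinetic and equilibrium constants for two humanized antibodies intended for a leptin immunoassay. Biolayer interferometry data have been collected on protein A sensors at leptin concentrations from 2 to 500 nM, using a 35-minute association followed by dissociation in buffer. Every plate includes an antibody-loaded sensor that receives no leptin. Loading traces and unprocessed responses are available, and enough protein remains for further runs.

The standard analysis would subtract the leptin-free sensor and fit a 1:1 model, but this assumes that antigen has no effect on how quickly antibody leaves protein A. For some antibodies, binding accelerates release. The reference then understates the loss, however stable it looks and whether it is subtracted or used as a divisor. Since IgG contributes far more signal than leptin, slight shedding can cancel ongoing binding and produce a false plateau. We will therefore proceed as follows.

**Release test.** For each antibody, equally loaded sensors will enter 500 nM leptin, an unrelated protein, or buffer. A sensor carrying an unrelated antibody will also enter leptin. Recording will last two hours to expose any decline after the plateau. Both antibodies will be tested because the effect's prevalence is unknown and isotype does not predict it.

**Interpretation.** We will score release when a raw trace descends faster than the reference only with the matching antigen. A trace ending below the reference is strong evidence, although one remaining above it can still be affected.

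**Covalent comparison.** We will repeat each concentration series with antibody coupled to amine-reactive sensors. Where release occurs, these data will supply the reported constants. Otherwise, conventionally referenced capture results will be accepted if their shapes and constants agree with the covalent results. We will not rely on shorter associations at lower concentrations, which limit the artifact but may fall short of equilibrium.

**Optional modeling.** Affected associations may be approximated, after subtraction, by

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)],

with α = 1 − exp(−(kon·C + koff)t). C denotes leptin concentration, Rm the binding amplitude in the absence of loss, L the antibody loading signal, kloss the release rate of the complex, and D the reference's decline. The covalent measurement will fix koff. These fits are sensitive to initial values and will serve for comparison only.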